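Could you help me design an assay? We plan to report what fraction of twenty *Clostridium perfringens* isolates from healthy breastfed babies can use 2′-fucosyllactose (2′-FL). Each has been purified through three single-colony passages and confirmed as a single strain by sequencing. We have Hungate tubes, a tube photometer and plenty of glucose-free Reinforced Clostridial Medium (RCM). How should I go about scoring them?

With stool isolates I'd normally ask about stray bifidobacteria eating the sugar, but your purification and sequencing answer that. Think instead about how a negative would be earned. If it means only "no extra growth in the broth we happened to have", then the broth's influence is being recorded as a property of the organism. Because all isolates share that broth, a whole collection can be misjudged at once.

Build the assay from your photometer and RCM alone, and your fraction is liable to come out too low, even at zero, while glucose controls flourish. The base can hide this trait: *C. perfringens* that levels off alike with and without 2′-FL in RCM can consume it in yeast-Casitone medium. We don't know the reason.

Make up yeast-Casitone, which is YCFA without the fatty acids, and run it beside RCM with 1% 2′-FL. Give each no-sugar, glucose and uninoculated tubes, include a known user, and read for 48 hours, as some strains lag. Then put every supernatant on a thin-layer plate beside 2′-FL, lactose and fucose, and compare acids with the no-sugar tubes.

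Score a user when sugar disappears with added growth or fermentation in either medium. Write "use not detected" when it survives in both while the known user consumes it. Before taking such an isolate into more media on the strength of a GH95 fucosidase gene, check for both a secretion signal and a fucosyllactose transporter. Pursue it if it has at least one.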